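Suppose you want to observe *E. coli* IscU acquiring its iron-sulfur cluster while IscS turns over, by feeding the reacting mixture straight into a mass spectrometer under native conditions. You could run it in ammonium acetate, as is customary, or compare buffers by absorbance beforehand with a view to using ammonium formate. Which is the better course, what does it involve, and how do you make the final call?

**Which course is better?** Compare first. The spray buffer must sustain catalysis, and ammonium acetate inhibits this reaction. Formate supports assembly, though with less optical signal than a typical Tris/NaCl recipe.

**What does that involve?** Record 456 nm anaerobically for about 25 minutes in 200 mM ammonium acetate, 200 mM ammonium formate and Tris/NaCl, with matched ingredients at pH 8.0.

**How do you decide?** Keep acetate if it matches Tris/NaCl. Choose formate if it clearly beats acetate. If both lag equally, react in Tris/NaCl and exchange timed samples into acetate.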